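One extra G at the 5′ end marks the impostors in today's reading. These LCMV RNA fragments, probably from mRNA ends, overlap the 21–23-nucleotide range of silencing RNAs, so counting by length inflates the antiviral response.

I also read that a six-subunit protein can exit a sizing column like a four-subunit one, since compactness or dissociation delays it. Either way, a single coordinate lets something unexpected pass as the thing sought.

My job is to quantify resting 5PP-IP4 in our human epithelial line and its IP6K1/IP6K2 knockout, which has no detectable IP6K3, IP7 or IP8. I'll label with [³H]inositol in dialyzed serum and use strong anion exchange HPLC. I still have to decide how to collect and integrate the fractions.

Elution time would be my read length, with other inositol phosphates free to pass as 5PP-IP4. I'd overestimate it and might imagine surviving kinase activity. I have no extra G to filter on, so the knockout must supply the correction.

The known pattern, from one line only, is a strong fall without IP6Ks, leaving an unidentified remnant, while the earlier peak of I(2,3,4,5,6)P5 or its enantiomer rises. I'll run standards for both positions and cut fractions finely enough to keep them apart. After normalizing to lipid counts in three paired experiments, I'll take one minus the knockout-to-wild-type ratio as the 5PP-IP4 peak's IP6K-dependent share, noting that this runs low if the hidden species also rises.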